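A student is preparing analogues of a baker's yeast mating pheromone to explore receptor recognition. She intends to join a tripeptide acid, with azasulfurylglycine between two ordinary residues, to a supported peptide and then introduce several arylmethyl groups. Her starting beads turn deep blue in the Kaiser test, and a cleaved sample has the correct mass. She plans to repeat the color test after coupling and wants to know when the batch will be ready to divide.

**1. How does the color arise, and what would its disappearance mean?**

Free primary amines produce the blue color, so any acylation removes it. Her fragment has hydrogen on the sulfonyl-bound hydrazide nitrogen and can come apart when activated, acylating the beads with its N-terminal residue alone. This can be the major outcome, and it looks just like success. Omitting base does not make activation safe, because cyclization to a sulfahydantoin remains possible.

**2. How should she carry out the synthesis?**

The decisive change is to keep Fmoc on that nitrogen throughout coupling. She starts from the tripeptide tert-butyl ester bearing N-terminal Alloc, which tolerates the later basic steps. She treats it with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane at 0 °C for an hour, followed by 18 hours at room temperature, and chromatographs the product.

Staying at room temperature, she removes the tert-butyl group over 1.5 hours in 1:1 TFA/dichloromethane. An 18-hour coupling in DMF uses 1.25 equivalents each of this acid, diisopropylcarbodiimide and HOBt. She caps leftover amines with acetic anhydride and afterward removes Fmoc with two 30-minute portions of 20% piperidine in DMF.

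Alkylation takes 18 hours in DMF with an arylmethyl bromide and 40% aqueous tetraethylammonium hydroxide, both at 3 equivalents. Finally, she cleaves Alloc with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents) in 3:2 dichloromethane/DMF for 2 hours, repeats that treatment, and washes with 0.5% sodium diethyldithiocarbamate so that the chain will extend properly.

**3. What evidence justifies dividing the batch?**

She needs LC-MS of a cleaved sample showing intact coupling, especially as the method is established for only one peptide family. To locate the deletion peak, she subtracts 94 Da and the fragment's C-terminal residue mass from the Alloc-bearing, unsubstituted target. She should analyze again after alkylation, comparing unreacted and doubly alkylated peptide before deciding on another round.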